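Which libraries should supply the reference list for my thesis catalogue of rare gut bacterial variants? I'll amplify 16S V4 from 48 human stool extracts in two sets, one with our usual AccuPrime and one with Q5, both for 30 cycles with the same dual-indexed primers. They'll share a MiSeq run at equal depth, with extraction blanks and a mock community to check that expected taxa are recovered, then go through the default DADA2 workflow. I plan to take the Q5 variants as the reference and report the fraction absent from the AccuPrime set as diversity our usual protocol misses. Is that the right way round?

A variant found with Q5 and absent with AccuPrime could be a real organism that AccuPrime missed, a rare template sampled in only one reaction, or an artefact of the Q5 amplification. The proposed fraction counts all three as missed diversity.

Q5's high fidelity makes it an attractive reference, but that fidelity concerns base substitutions, which DADA2 already models reasonably well. It gives no assurance against chimeras, formed when incomplete products prime on related templates. Thirty cycles on template-rich stool DNA favours that process, and its frequency depends on the enzyme and reaction conditions, so Q5 could produce fewer substitutions yet more chimeras. Default DADA2 removes many, but can miss those very close to a parent or lacking sufficiently abundant parents. The survivors would look like rare variants unique to one enzyme, exactly the category being reported.

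The shared primers, run and depth largely exclude primer choice, run quality and sequencing effort as explanations, and the blanks address extraction contaminants. None of these detects chimeras. Nor does the mock as currently used, because a library can recover every expected taxon while also containing many false sequences. Equal depth also leaves sampling noise intact, so even two AccuPrime amplifications would disagree about the rarest variants. Simply reversing the reference would inherit that problem.

Neither set should therefore define the truth. Build the catalogue from variants detected with both enzymes in the same extract, acknowledging that this loses some real rarities and may retain recurrent chimeras, and report the remainder in both directions as enzyme-specific detections. Before interpreting those, score the mock from each enzyme for unexpected variants against its exact reference sequences, including two-parent recombinants. If Q5 leaves appreciable false variants, drop the missed-diversity claim, since artefacts could explain the excess. If it is clean, present Q5-only variants recurring across subjects as candidates for missed diversity, still provisional because a simple mock can understate chimera formation in stool.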